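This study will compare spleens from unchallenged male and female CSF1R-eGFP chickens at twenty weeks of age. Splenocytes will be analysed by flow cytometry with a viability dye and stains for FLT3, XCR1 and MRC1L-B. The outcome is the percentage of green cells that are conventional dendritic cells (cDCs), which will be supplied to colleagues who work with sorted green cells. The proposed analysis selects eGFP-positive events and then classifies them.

**Rationale.** An initial eGFP gate undercounts total splenic cDCs in this line, because some of them show little or no fluorescence. The present outcome, however, is the composition of the green population. A non-fluorescent cDC belongs in neither its numerator nor its denominator, so the proposed order of gates measures the intended quantity.

**Gating.** Debris, doublets and dead cells will be removed. The eGFP boundary will be set against wild-type splenocytes and applied to both sexes at the same instrument settings. Within that gate, cDCs will be defined as FLT3-high XCR1-positive events, with boundaries confirmed by fluorescence-minus-one controls. Cells staining weakly for FLT3 will not qualify, since they include macrophage-like cells.

**Calculation.** For each bird, the number of eGFP-positive cDCs will be divided by the number of eGFP-positive live singlets and multiplied by 100. The sexes will be compared with the bird as the unit of analysis.

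**Decision.** The reporter gate will stay first, and the outcome will be reported as "cDCs as a percentage of eGFP-positive splenocytes".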